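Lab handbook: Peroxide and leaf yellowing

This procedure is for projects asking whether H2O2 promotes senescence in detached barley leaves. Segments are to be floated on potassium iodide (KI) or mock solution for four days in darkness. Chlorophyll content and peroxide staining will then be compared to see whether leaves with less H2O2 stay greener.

Staining intensity comes from a dye reacting with oxidants, so one dye gives a partial picture. Repeated KI boosts superoxide staining in Arabidopsis petals (on unquantified, one-dye evidence). Labs' results conflict: it weakens staining in ROS-overproducing mutant or pathogen-exposed roots.

1. Sample several mock and KI leaves, because barley's direction needs checking.
2. Stain separately with dihydroethidium (superoxide) and CM-H2DCFDA (H2O2), fixing imaging settings for comparability.
3. Verify superoxide shifts with nitroblue tetrazolium, since dye artifacts mimic them.
4. Report chlorophyll beside both signals, without crediting greenness solely to peroxide loss.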